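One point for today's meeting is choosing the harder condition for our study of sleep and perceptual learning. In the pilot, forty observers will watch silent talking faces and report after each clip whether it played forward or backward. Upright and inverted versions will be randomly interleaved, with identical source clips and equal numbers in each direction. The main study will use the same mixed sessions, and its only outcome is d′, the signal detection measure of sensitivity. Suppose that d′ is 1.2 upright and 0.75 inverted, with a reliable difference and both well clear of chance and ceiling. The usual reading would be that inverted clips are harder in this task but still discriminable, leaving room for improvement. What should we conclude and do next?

Each d′ comes from how often observers answer "backward" to reversed clips and to forward ones. Between the face and those rates lie the available motion cues, the observer's use of them and a decision rule. The gap between 1.2 and 0.75 could in principle arise at any of these stages.

Unequal material is excluded because the source clips are identical and the directions balanced. Practice and fatigue fall on both orientations alike through random interleaving. Distortion from extreme scores is unlikely with both values well clear of chance and ceiling.

Response bias deserves a closer look, since inverted faces may seem odd and attract more "backward" answers. A simple shift of that kind is what d′ discounts. The correction is imperfect if forward and reversed clips produce unequally variable evidence, but a moderate inequality would need a very large criterion shift to create a gap of 0.45, and nothing stated suggests one.

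Mixing could itself contribute. Observers might favour a strategy suited to upright faces and apply it to inverted ones, so that the gap would shrink in separate blocks. That would matter if the main study used blocks, or claimed to isolate a mechanism of face processing. It uses the same mixed sessions and the same outcome, however, so any such cost is part of the difficulty that participants will actually meet.

Finally, room for improvement does not guarantee learning or a benefit from sleep. Those are questions for the main study, and the pilot needs only to identify a harder condition with measurable starting performance. A reliable difference across forty observers does that.

The usual reading can be accepted with good confidence. Inverted clips are harder in this task, remain discriminable and leave room to improve. The meeting should adopt them as the harder condition and proceed with the main study as designed.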